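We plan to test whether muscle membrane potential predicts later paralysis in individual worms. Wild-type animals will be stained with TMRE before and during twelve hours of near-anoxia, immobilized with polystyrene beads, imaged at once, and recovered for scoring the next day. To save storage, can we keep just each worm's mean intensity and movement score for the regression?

Anaesthetics can disturb potential, but beads spare you that complication.

What troubles me is the irreversible reduction of an image to an average. If a treatment gives the stain a second target, only spatial detail may separate the two signals, and deleting the image destroys it.

Hypoxia does this even in wild-type muscle, where TMRE labels mitochondrial protein aggregates alongside polarized mitochondria. A depolarized worm full of aggregates could have the same mean as a well-polarized one. Its potential would be overstated, and your regression might miss a real relationship.

Save the raw stacks and extract two predictors. The first is potential with the aggregate puncta excluded. Subtract background, mask the mitochondria including faint ones, and remove compact bright spots with a buffer of about one resolution width. Take the median of the leftover pixels and normalize it to that day's normoxic controls. The second is puncta per field, counted with fixed settings and entered separately in the model.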